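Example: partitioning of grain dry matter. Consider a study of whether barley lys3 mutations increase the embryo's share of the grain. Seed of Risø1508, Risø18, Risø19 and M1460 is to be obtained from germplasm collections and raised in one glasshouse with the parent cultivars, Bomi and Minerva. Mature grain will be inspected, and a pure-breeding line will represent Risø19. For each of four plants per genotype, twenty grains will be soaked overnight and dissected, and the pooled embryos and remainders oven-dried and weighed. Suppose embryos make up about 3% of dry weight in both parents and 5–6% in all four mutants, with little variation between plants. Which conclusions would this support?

The shared glasshouse and close agreement between plants point to a genetic difference. Could the stocks have been misidentified? Stray normal seed would pull the mutant values towards 3%, and inspection would reveal plump grains among the shrunken mutant ones. To create this result, several stocks would each have to be replaced by another line with an unusually large embryo share, which is implausible.

Because the measure is a proportion, heavier embryos, lighter endosperms or both could contribute, and the recorded weights will show which. The results support the conclusion that lys3 mutations raise the embryo's share of grain dry matter roughly 1.7- to 2-fold, in both the Bomi and Minerva backgrounds.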